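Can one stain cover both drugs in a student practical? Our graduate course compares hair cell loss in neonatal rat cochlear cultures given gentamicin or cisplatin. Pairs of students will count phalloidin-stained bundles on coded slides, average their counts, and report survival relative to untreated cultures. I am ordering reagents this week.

Those counts come from actin at the tissue surface, which can stay behind when cisplatin decapitates a cell. Both partners will then agree on an inflated number. Gentamicin does this less often, so phalloidin can suffice for it alone.

For your comparison, order anti-myosin VIIa as well. On every slide, have students focus downward from each bundle and score it only if it joins a stained body. Survival is the mean treated score as a percentage of the untreated mean. Have them tally bodiless bundles too, since rates in rats are uncertain.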